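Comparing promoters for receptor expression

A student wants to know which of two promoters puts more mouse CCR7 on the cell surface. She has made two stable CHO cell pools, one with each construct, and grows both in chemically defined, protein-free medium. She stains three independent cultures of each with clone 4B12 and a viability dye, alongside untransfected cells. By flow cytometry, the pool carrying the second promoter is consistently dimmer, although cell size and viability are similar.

Compare the direct stains as usual. Gate live single cells, subtract the untransfected median from each culture's median, and report lower surface CCR7 with the second promoter.

Dim staining can mislead in chemokine-rich tissue, where bound CCL19 can obstruct 4B12 and paired acid-washed and mock-washed aliquots are needed. Laboratories disagree about that effect, so check it by loading cells with CCL19 on ice when you move to tissue. These CHO cells grow alone in protein-free medium, which supplies no chemokine to occupy the receptor. Acid would only risk damaging them.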